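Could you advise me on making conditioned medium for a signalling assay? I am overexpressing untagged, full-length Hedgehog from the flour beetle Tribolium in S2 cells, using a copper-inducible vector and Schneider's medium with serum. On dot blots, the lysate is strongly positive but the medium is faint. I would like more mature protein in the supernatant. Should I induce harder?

More copper is the natural first move, but it may only build up precursor. Hedgehog needs cholesterol to cleave itself, S2 cells make no sterols, and serum can fall short. Uncleaved protein stays largely in the endoplasmic reticulum, and a dot blot cannot distinguish it from mature, anchored protein.

Try supplying cholesterol first. Add a water-dispersible concentrate to complete medium at 0, 0.5×, 1× and 2×, with 1× being 4 µL/mL of a 250× stock. Maintain each dose for five days, then throughout 36 hours of induction in fresh medium with 100 µM copper sulfate. Include carrier alone if you can.

Run Western blots for the signalling domain and calculate processed/(processed + precursor) in the lysates. Use the lowest dose at which this fraction levels off and the cells remain healthy. If supply was limiting, cleavage and the medium-to-lysate ratio should rise together, while a truncated HhN control should gain nothing.

The evidence comes from luciferase fusions in fly cells, so a benefit for your untagged beetle protein is plausible but unproven. Measure the gain before scaling up, and test activity separately, since cleavage does not establish palmitoylation.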